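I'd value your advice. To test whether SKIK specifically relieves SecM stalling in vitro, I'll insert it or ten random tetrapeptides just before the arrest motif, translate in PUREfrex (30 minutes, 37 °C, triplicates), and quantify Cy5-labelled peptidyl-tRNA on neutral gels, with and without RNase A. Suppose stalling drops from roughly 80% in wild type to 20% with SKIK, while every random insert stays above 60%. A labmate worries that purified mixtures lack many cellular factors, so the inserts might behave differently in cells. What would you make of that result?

I start with what the neutral gel assay needs. It was developed for stalled chains that remain attached to tRNA, and it relies on the ester surviving handling and the tRNA producing a clear mobility shift. SecM fits well: its peptidyl-glycyl-tRNA survives near neutral pH, and RNase A identifies the band. The arrested and completed peptides are similar in size, but the tRNA adds roughly 25 kDa. An upstream insert changes neither that linkage nor, with N-terminal Cy5, the signal per chain.

Could any four residues weaken arrest simply by displacing upstream SecM contacts in the exit tunnel? They could, but the random inserts impose the same displacement and cost less than 20 percentage points, against 60 for SKIK. Spacing is therefore much too small an effect to explain the result.

Then I come to the labmate's concern. In cells, Sec-dependent pulling releases SecM arrest, and rescue factors act on stalled ribosomes, so the percentages might well differ. That would matter for a claim about cells, but the question here is explicitly in vitro. SecM arrest arises between the nascent chain and the ribosome, and 80% wild-type stalling shows that the mixture supplies what it needs.

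I would take the result as good evidence that SKIK at this position relieves SecM stalling in PUREfrex in a sequence-specific way, reducing the stalled fraction about fourfold at 30 minutes. Ten controls cannot show that SKIK is unique among tetrapeptides or identify which residues matter, but the intended conclusion stands without a cellular experiment.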